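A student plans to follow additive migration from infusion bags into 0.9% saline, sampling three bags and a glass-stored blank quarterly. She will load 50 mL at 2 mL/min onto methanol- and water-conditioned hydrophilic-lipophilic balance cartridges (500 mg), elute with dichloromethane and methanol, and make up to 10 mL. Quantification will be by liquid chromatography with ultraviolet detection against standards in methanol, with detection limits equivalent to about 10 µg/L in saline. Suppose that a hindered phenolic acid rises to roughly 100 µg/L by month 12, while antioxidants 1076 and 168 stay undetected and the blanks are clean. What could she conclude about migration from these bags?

The detector responds to ultraviolet absorbance at a given retention time. After fivefold concentration, 100 µg/L becomes 0.5 mg/L, ten times the detection limit. Without migration, the bag extracts would resemble the blanks, so a growing peak confined to bags cannot reasonably come from solvents or cartridges. A co-eluting compound could contribute, but it too would be a migrant, affecting only the identity and amount assigned.

Extraction losses could hide signal, since methanol standards bypass the cartridge. However, 50 mL is a modest load for 500 mg of this sorbent, and the bulky hindered phenol group should retain the acid even when ionised. Antioxidants 1076 and 168 bind strongly, but dichloromethane dissolves both well. Concealing even 50 µg/L would require losses above 80%, which is unlikely. Both are also practically insoluble in saline, so non-detection is expected. A spiked saline sample would put a figure on recovery.

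She could therefore conclude that the acid migrates into the saline, reaching roughly 100 µg/L by month 12, plausibly through hydrolysis of a phenolic ester antioxidant. Dissolved 1076 and 168 remained below about 10 µg/L at the times sampled, although both may still be present in the plastic.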